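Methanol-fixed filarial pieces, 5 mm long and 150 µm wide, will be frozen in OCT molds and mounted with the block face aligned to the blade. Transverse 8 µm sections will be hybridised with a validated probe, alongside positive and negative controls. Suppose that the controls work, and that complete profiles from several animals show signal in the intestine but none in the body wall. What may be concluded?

Only the block is aligned, so the threadlike specimen could be a degree or two off its intended direction. Such an error matters when the cut must stay within a narrow object over a long distance. In longitudinal sections of these worms it can remove whole regions from view, which is the reason for re-embedding them on a bed cut flat on the chuck.

These cuts go across the worm, and span only 150 µm. A 2° tilt displaces one edge about 5 µm along the body relative to the other, and every profile still includes both tissues.

Conventional mounting is sound, and the result can be read as it stands. At the levels sampled, the transcript is present in the intestine and undetectable in the body wall.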